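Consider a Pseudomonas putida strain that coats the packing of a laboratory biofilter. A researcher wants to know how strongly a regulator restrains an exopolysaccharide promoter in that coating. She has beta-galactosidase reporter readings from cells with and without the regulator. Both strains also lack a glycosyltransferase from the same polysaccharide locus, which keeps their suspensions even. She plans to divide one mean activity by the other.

Let wild-type activity be B. Suppose that removing the regulator multiplies it by R, and removing the enzyme multiplies it by M. Let I represent any additional factor that arises when both are missing.

| Strain | Activity |
|---|---|
| Wild type | B |
| Regulator mutant | B × R |
| Enzyme mutant | B × M |
| Double mutant | B × R × M × I |

Her ratio equals R × I. The shared deletion's own factor, M, cancels, but I remains. Thus her ratio can be substantial even when R, the quantity relevant to normal biofilms, is nearly one.

Finding R requires the first two rows. She must grow all four strains together under coating-forming conditions, homogenize complete cultures and verify agreement between aliquots. Persistent aggregates call for full lysis and protein normalization across the set.

She should report R and the difference B × (R − 1) as her answer, with the enzyme-deficient equivalents beside them. Taking logarithms makes log I the interaction term of a two-way ANOVA. If only the enzyme-deficient pair responds, she should rebuild the strains before declaring background dependence.

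Too little is known to predict the size or direction of I, so she has to measure it.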